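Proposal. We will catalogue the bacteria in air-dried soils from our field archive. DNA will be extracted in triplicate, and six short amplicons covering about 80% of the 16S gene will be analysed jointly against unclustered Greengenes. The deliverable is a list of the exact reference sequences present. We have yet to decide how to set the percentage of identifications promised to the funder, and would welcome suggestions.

Review. The promise rests on telling each member of a large set from all the others while leaving some of its features unexamined. When the set is rich in near copies, even a small blind spot is costly, because it takes only one copy differing there to spoil an identification.

Your blind spot is a fifth of the gene, and Greengenes is rich in near copies. A target inferred from coverage would be much too high, and sound laboratory work would then look like failure.

Start from about 40% of entries being uniquely identifiable with six error-free regions, versus about 21% with V4. Then replace that estimate with your own. State how you treat duplicates and ambiguous bases, for example by keeping distinct sequences, expanding those with up to three ambiguous bases and dropping those with more. Perform in silico PCR on everything, with about two mismatches per primer, and compare only the sequenced bases between primers. Count the entries that amplify and share their pattern with no other. Quote this as a database-wide rate, since your soil organisms may fare differently, and reword the deliverable as exact sequences where possible and groups of indistinguishable sequences elsewhere.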